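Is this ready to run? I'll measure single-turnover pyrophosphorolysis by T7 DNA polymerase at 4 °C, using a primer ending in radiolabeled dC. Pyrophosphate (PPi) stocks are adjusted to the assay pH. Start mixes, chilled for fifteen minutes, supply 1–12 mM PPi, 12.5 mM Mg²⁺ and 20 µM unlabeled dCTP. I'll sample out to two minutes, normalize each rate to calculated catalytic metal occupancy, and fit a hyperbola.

Best answer: People often ask whether concentrated PPi will shift the pH, but you've adjusted your stocks.

Two other steps need changing. You let a poorly soluble combination stand before use, and you assume that the whole reaction slows in proportion to one of its steps. An overloaded solution is useful only until it deposits its excess, and a quick step can lose some speed unnoticed when a slow one follows.

Above roughly 5 mM PPi, your mixes will precipitate while chilling, so the upper rates will come out low. The normalization pushes the other way, inflating those same points. The errors have no reason to cancel, and a smooth fit could still give wrong constants.

Move the PPi into the magnesium-free enzyme–DNA solution, leaving Mg²⁺ and dCTP in the start mix. You then have about 30 seconds before precipitation, which you should confirm by turbidity. At 8–12 mM, expect half-lives of 5–6 seconds if your terminal dC behaves like dA, and put your time points inside 20 seconds. Save the long sampling for low concentrations.

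Then delete the normalization. Under these conditions the raw rates follow one hyperbola through 12 mM PPi, probably because nucleotide release is limiting and the chemistry is not. Check that yours do too. If late points stall, suspect precipitate, and if early rates sag at high PPi, test for depletion by repeating with more Mg²⁺.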